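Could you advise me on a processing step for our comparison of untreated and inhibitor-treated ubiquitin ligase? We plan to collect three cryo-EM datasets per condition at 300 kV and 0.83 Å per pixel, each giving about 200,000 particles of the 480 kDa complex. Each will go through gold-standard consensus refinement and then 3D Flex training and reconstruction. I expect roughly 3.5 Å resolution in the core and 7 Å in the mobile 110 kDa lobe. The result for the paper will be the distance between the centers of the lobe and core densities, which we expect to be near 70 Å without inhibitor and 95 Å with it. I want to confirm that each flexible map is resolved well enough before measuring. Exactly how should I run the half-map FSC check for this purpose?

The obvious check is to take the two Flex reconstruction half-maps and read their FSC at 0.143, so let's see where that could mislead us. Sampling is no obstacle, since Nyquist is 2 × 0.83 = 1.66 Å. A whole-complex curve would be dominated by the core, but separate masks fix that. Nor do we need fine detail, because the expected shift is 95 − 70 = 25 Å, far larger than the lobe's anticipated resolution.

Could the deformation model, which both halves share, spoil that margin? It might correlate some noise and flatter the quoted resolution. But a center averages over an entire 110 kDa lobe and is set by its broad envelope. Fine ripples largely cancel in that average, so even a lobe truly resolved at only 10 or 12 Å would let us tell 70 Å from 95 Å.

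The ordinary check will therefore do. For each of the six datasets, we take the unfiltered, unsharpened Flex half-maps from the original split and apply a generous soft mask enclosing core and lobe. We read the mask-corrected FSC at 0.143, then repeat with a soft lobe mask so that the core doesn't speak for it. We also look at the map to confirm that the lobe is a complete, distinct body lying inside the mask.

With values near those expected, we filter all six maps to a common resolution, measure the centers identically and report the spread among the three datasets per condition. We can be confident that this is sufficient for so large a movement.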